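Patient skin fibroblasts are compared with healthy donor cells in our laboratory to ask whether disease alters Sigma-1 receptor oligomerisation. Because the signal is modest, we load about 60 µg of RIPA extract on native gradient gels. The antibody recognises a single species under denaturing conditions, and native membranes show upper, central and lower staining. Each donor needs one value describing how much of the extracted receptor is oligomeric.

1. Run receptor-knockout fibroblasts beside their parental line on the native gel, and reject any region present in both. This step matters most, because strong upper staining can be unrelated to the receptor however clean the denaturing blot looks.
2. Try roughly 25 µg alongside 60 µg. Less protein reduces upper background, while more reveals faint oligomers. Use the heavier load only if the regions remain distinct, and never judge specificity from fading alone.
3. Expose living control cells to 2 µM BD-1047 for three hours. This antagonist stabilises oligomers, so central staining should grow as lower staining declines.
4. When the controls agree, record the upper region as non-specific, the central as oligomers (O), and the lower as protomers (P), which may include dimers.
5. Give each donor the value O/(O+P) from a single lane. Whole-lane totals would include background and blur donor differences. Avoid normalising to a separate denaturing blot, where antibody reactivity may differ.
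6. Repeat step 1 after changing antibody or detergent. These assignments come from one experimental system, and milder extraction can preserve real large assemblies.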